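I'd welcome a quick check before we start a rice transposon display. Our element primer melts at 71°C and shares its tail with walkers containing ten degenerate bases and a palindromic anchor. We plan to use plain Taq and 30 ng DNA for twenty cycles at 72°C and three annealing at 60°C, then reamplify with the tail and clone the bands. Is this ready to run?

Many people would worry about the polymerase nibbling away the anchor, but plain Taq does not proofread. What decides the outcome is that your final amplification accepts anything with two tails, so selection has to occur when they are acquired. Where acquisition is inefficient, needing it twice is a much greater handicap than needing it once, often enough to outweigh a large numerical advantage.

A rice junction gets its first tail readily from the element primer and needs just one from a walker. Other DNA has to get both from walkers. Assuming that all those genomic sites must swamp the reaction would probably have you redesigning a sound experiment.

In maize, linear copying followed by a few permissive cycles gives discrete bands that are true junctions, probably for this reason. I would expect the same in rice, but that needs checking. Go ahead, adding first-round tubes with each primer alone and reamplifying them identically. Bands should appear only with both primers, and their clones should read through the element's end into flanking DNA. If the walker by itself produces bands or a dense smear, reduce your three permissive cycles to two or one. Add nesting only if that fails.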